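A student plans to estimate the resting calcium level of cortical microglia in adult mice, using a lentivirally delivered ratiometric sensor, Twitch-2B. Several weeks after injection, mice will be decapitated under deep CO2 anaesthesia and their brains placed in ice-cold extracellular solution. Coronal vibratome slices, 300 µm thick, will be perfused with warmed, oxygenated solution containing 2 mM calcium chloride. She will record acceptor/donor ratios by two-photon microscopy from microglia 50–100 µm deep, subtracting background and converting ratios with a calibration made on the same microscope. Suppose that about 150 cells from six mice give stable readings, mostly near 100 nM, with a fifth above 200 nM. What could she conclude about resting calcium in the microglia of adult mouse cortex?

She could conclude that sensor-expressing microglia in acute slices mostly sit near 100 nM, with a fifth above 200 nM. She could not take these as resting values for intact cortex, where calcium is probably lower and elevated cells rarer.

Microglia are the brain's damage sensors. Decapitation interrupts the blood supply, and slicing ruptures cells across both faces, releasing ATP and other signals that raise microglial calcium. Imaging 50–100 µm deep avoids the worst debris, but microglia respond to injury over that distance within minutes, and their altered state can last for hours. Stable readings therefore need not mean that the cells are at rest.

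Every slice shares this injury, so neither six mice nor careful calibration removes the bias, and she is seeking an absolute value. The fifth above 200 nM could largely be cells reacting to the preparation.

To estimate the true resting level, she should image the same sensor in living mice through a healed cranial window. Only that comparison would show how large the slicing effect is.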